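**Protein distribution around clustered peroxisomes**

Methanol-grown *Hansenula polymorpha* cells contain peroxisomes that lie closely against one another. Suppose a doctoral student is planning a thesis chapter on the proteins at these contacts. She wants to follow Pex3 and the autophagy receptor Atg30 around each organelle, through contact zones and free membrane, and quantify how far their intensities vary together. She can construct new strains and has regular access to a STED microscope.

The two proteins place different demands on the microscope. With HaloTag, Pex3 forms clear rings in STED. With the same tag in a separate strain, Atg30 is very faint, and it remains sparse even when its level rises. Too few molecules in each small STED spot is the probable cause, though the label may perform poorly on this protein or the dots may be true clusters.

Such an image still shows Atg30's general location, so dual STED is reasonable for an illustration. Quantifying variation along the membrane requires more signal. Independent noise moves a correlation towards zero, and organelles with less Atg30 may then seem to have a looser association with Pex3.

For the measurement, the student should choose a tag and mode for each protein separately.

1. She constructs a strain with Pex3-Halo and Atg30-GFP. HaloTag is preferred to SNAP-tag because it labels Pex3 more densely.
2. She labels the HaloTag with a silicon rhodamine dye.
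3. She images Pex3 by STED while recording GFP simultaneously in confocal mode.
4. She fits a circle to each STED ring and notes where it meets its neighbours.
5. She samples both channels along the circle, making the GFP band twice as wide to allow for its lower resolution.
6. She smooths both profiles with a moving average.
7. She calculates Pearson's r for each organelle and reports it with Atg30 intensity.

The result describes co-distribution at confocal resolution, so GFP at a contact cannot be assigned to one of the two touching membranes.

Before relying on any STED profile of Atg30, she should image the same fixed cells twice at the lowest expression needed and compare the profiles along each ring. Failure to repeat means the profile is too noisy to correlate, although agreement does not prove complete labelling. The chapter's correlations should start from STED outlines of Pex3 and confocal profiles of Atg30-GFP.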